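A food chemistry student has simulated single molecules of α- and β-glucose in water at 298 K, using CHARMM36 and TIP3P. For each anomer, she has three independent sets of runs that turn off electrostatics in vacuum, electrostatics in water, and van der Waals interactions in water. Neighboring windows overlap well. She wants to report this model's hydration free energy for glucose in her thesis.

**1. What would be wrong with hastily making her answer 5 kcal/mol more negative to allow for reduced quadrupoles?**

It would correct an error that her model cannot contain. A shortfall of that size arises in AMOEBA when the small-alcohol practice of scaling hydroxyl oxygen quadrupoles to 0.6–0.7 is carried over to dilute glucose. The remedy there is to rerun with full quadrupoles.

**2. Which fact settles the matter here?**

She used CHARMM36, which describes electrostatics with fixed point charges. It has no atomic quadrupoles to restore, so she should keep the published parameters and analyze her runs normally.

**3. How should she obtain the final number?**

For each anomer, she takes the vacuum switching-off free energy and subtracts the two aqueous ones. She then weights α by 0.36 and β by 0.64, taking the uncertainty from her three replicates. She can compare the result with the customary −25.5 kcal/mol, noting that glucose's low volatility makes this reference uncertain, and report any gap as it stands.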